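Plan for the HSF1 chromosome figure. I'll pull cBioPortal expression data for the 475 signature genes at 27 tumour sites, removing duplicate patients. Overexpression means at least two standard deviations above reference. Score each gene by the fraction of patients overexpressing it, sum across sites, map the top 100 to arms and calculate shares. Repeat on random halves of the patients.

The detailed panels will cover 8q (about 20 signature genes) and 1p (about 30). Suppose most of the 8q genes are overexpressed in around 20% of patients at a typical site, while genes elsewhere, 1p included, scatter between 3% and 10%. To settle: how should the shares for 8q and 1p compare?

The shares follow from the scores and the number of eligible genes. An 8q gene overexpressed in about 20% of patients across 27 sites scores roughly 5.4, whereas genes at 3% to 10% score roughly 0.8 to 2.7. Essentially all the elevated 8q genes should therefore enter the top 100. If they number 15 to 20, the remaining 80 to 85 places fall among about 455 other genes, and 1p's 30 genes should take five or six.

An arm could lead merely because it carries more genes, so that baseline needs checking. Only signature genes can enter this ranking, and a random selection would give 8q about 4.2% and 1p about 6.3%. To earn its expected share through numbers alone, 8q would need roughly 70 to 95 signature genes, and it has 20. Gene content actually favours 1p and cannot explain an 8q lead.

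The figure should show 8q at roughly 15% to 20% of the top 100 and 1p at roughly 5% to 6%, about a threefold difference. That puts 8q at around four times its baseline and 1p near or just below its own. Random halves should preserve the ordering, with 1p fluctuating by a few genes.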